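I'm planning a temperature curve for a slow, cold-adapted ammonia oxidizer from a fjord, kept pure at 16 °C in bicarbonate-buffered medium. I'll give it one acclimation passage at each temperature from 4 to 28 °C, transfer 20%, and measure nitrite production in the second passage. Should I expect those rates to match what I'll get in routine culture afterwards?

You're allowing a fixed adjustment period and assuming that the response is complete by then. When a condition wears cells down gradually, an early measurement catches them partway through the decline.

Two passages at your dilution total fewer than five doublings. Expect a match at 16 °C, but the warmer rates may be too high, pulling your apparent optimum upward. An organism like yours can start fastest at a temperature it can't maintain and go on slowing beyond passage two, probably because heat damage builds up.

Continue the best-looking temperature, its neighbours and the 16 °C control through at least three passages, with identical dilution and nitrite concentration at transfer. Discard those whose rate or final nitrite keeps falling against the control, and go further if the trend is unclear. Set aside about a year for the cold bottles, and take the fastest stable temperature as your optimum.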